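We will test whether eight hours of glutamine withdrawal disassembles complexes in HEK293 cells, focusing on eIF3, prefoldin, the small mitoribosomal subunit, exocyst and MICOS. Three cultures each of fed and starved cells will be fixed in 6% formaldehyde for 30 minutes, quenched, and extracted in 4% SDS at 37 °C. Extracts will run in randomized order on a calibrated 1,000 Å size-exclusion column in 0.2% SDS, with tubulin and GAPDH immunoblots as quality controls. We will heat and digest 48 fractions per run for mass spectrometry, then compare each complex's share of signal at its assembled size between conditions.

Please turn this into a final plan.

The comparison depends on each complex reaching the column intact in fed cells. After 4% SDS, only covalently linked subunits will remain together, and formaldehyde needs suitable residues in very close contact at each interface. Even 6% may leave some targets mostly as monomers or fragments. Conversely, MICOS in the crowded inner membrane or the mitoribosome in the matrix could be fixed into networks that pellet or elute in the void. Either outcome would leave little assembled signal to lose, so real disassembly could read as no change. I cannot predict which targets would be affected, but I would not count on all five behaving well.

Tubulin and GAPDH do not settle this, because they show only that their own interfaces were captured. Column calibration does not settle it either, since a crosslinked, SDS-coated complex need not elute where its native mass suggests.

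Several other worries are weaker. Glutamine in the fed medium is at millimolar levels against roughly two molar formaldehyde, so it should not alter fixation. Extraction at 37 °C should reverse few crosslinks, and randomization covers column drift. Using each complex's share of signal also largely removes changes in abundance during starvation.

The final plan should begin with one pilot on fed cells, comparing fixed and unfixed material through the intended extraction and column. Immunoblot two subunits per complex in heated, pooled fractions and in the pellet. Accept a complex if it is mostly extracted and both subunits share a substantial, fixation-dependent peak clear of the void, and use that peak as its assembled window. Then run the six cultures as written for the complexes that pass, reporting any that fail as not measurable by this method rather than as unaffected by glutamine withdrawal.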